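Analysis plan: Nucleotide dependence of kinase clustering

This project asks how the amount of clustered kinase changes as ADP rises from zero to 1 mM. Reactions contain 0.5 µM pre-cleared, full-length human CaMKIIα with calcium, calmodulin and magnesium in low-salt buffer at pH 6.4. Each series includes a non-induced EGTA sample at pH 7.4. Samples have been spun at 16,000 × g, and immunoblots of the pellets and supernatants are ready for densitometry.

All reactions contain α holoenzymes alone, which determines whether the existing fractions are adequate. Sedimentation at 16,000 × g undercounts clustering by CaMKIIβ, whose assemblies seem to be smaller or less dense and need 30 min at 100,000 × g. Clusters of α are readily recovered at the lower force. We will therefore analyze the blots as collected, without adding an ultracentrifuge series.

1. We will measure the pellet (P) and supernatant (S) bands within the linear range of detection, subtract local background and scale each signal to its whole fraction.
2. The primary outcome will be P/(P + S) for each reaction.
3. We will confirm that the EGTA sample remained mostly soluble. A series that fails this check will be repeated after the stock has been examined.
4. We will report every induced fraction, its matched control fraction and their ratio.
5. We will plot the outcome against ADP concentration, treating independently prepared series as replicates.

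An increase above the control will be interpreted as induced formation of large clusters.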